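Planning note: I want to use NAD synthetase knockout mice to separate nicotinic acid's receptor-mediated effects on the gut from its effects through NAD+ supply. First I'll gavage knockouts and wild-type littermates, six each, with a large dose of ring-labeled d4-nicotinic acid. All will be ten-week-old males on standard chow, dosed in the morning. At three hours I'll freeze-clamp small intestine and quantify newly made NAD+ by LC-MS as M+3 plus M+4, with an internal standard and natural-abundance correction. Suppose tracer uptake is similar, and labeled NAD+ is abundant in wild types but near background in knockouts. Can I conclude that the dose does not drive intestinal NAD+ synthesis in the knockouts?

Nicotinic acid reaches NAD+ through its mononucleotide and then NAAD, which NAD synthetase amidates. Losing labeled NAD+ in the knockout is therefore what I'd expect. Similar uptake rules out failed delivery, and abundant labeling in wild types shows that the timing and assay can detect incorporation. Six per group is adequate for such a large contrast.

Could I be losing the label? Redox cycling exchanges the deuterium at ring position four, but the other three remain, so summing M+3 and M+4 covers that. Gut bacteria could bypass the block by converting the tracer to nicotinamide, but that retains the labeled ring too. Near-background labeling excludes a substantial bypass in this tissue by three hours, though not later.

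My proposed conclusion goes further, however. The tracer tells me whether the dose supplies the ring of new NAD+, whereas a dose could also drive synthesis from rings already in the animal. These knockouts retain salvage through NAMPT and the nicotinamide riboside kinases, and they have unlabeled precursors from chow, other tissues and microbes. A large dose of nicotinic acid could alter the release or use of those precursors, through receptor signaling or through hepatic or microbial metabolism. Any resulting NAD+ would be M+0 and invisible in my readout. I don't know that this happens to a meaningful extent, but my expected result would look identical if it did. That matters because I would then credit a gut response to NAD+-independent signaling while NAD+ supply had actually changed.

So I can conclude only that the dose contributes little directly to intestinal NAD+ at three hours. The risk of an indirect increase remains open. Before treating the knockout as separating the two mechanisms, I'll add vehicle-gavaged animals of both genotypes and quantify total NAD+, including M+0. An unchanged pool in dosed knockouts would support the separation I need, without proving that synthesis rates are unchanged.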